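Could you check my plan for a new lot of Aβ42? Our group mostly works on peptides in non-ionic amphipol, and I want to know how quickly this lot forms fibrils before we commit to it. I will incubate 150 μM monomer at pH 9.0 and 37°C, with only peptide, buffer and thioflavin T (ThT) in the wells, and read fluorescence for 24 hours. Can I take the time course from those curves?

Yes, you can. ThT becomes misleading when Aβ42 monomer is incubated with an eightfold mass excess of non-ionic amphipol at pH 9.0. That mixture fluoresces weakly even though electron microscopy shows plenty of fibrils, so it needs imaging before anyone calls it fibril-free. Your wells hold no polymer, and for additive-free Aβ42 the rise in fluorescence agrees with microscopy. Run replicate wells, subtract a blank of buffer and dye, and plot the corrected signal against time. Use those curves to judge the new lot, as you planned.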